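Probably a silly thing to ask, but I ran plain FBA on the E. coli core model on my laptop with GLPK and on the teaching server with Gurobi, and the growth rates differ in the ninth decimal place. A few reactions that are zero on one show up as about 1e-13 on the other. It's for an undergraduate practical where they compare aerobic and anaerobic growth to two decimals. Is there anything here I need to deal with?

No, there's nothing to fix. Both differences are ordinary floating point noise, far below the solvers' tolerances (typically around 1e-6 to 1e-7), so the growth rates agree and those 1e-13 fluxes are zero. Round the output so that students don't wonder about them.

If students also compare individual fluxes, they may occasionally see larger differences between machines, because several flux distributions can give the same optimal growth. Their growth rates will still match.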